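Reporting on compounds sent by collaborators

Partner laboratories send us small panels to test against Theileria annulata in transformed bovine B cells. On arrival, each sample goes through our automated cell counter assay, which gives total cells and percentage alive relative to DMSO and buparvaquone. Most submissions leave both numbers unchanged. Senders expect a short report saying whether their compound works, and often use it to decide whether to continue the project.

Transformed cells can grow normally for days even when a compound cuts their parasite burden roughly as much as buparvaquone does. Examples are few, so check each submission by microscopy.

1. Put every sample forward. Selecting by counter results loses host-sparing compounds and favors ordinary poisons.
2. Dose at 10 µM for 48 hours. Include DMSO for the baseline and 50 ng/mL buparvaquone for comparison.
3. Use DAPI with H3K18me1 staining to distinguish parasite nuclei.
4. Tally hosts and parasite nuclei per host, covering at least 50 cells per condition in three experiments. Scoring cells simply as infected hides partial depletion.
5. Report 1 − (sample nuclei per cell / DMSO nuclei per cell). Accept reductions beyond three DMSO standard deviations, whatever the host count, since the sender's question concerns the parasite.
6. If hosts decline too, dose uninfected cells to assess toxicity.
7. Repeat positives at lower doses in another line, checking parasite loss by DAPI, because a marker can fade.
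8. Mark unimaged samples "antiparasitic activity not determined" so nobody abandons them prematurely.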